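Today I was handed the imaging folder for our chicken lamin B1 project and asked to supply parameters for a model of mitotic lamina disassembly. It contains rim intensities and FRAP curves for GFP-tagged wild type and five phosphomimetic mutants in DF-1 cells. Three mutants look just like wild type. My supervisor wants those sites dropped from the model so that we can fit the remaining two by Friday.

Dropping a site asserts that it does nothing, and I can't support that yet. These constructs are all farnesylatable, so membrane tethering could explain both bright rims and slow recovery even if polymerization is weakened.

I'll request CaaX cysteine-to-serine versions of wild type and all five mutants, then repeat both measurements alongside the originals in DF-1 cells. I'll compare within each background, matching expression and compartment. Any site showing a defect only when untethered stays in as a candidate. The precedent is slim and comes from flies, so until we've checked, I'll mark those three sites as unresolved.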